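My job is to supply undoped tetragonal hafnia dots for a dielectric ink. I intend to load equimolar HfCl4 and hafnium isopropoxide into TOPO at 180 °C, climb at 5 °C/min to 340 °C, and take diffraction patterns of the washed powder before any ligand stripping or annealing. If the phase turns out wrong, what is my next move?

Film processing would be the usual suspect, but I'll be measuring before any of it happens.

I am, though, heating a reactive mixture gradually. Whatever forms first during a warm-up can set the pattern for everything that grows afterwards, however well the last stage is controlled.

In my flask, nuclei will probably appear between 200 and 340 °C and lengthen along one axis. I should expect monoclinic rods, and hence an ink of the wrong material. A faster climb might help, but no sufficient rate is known.

I'll therefore keep the precursors out until the heating is over. Tetragonal dots come from tipping the premixed powders, 2 mmol each, into 10 g of TOPO already at 340 °C. I'll do it in one go, with rapid stirring and argon counterflow, shielded in the hood, and hold for two hours initially. If the ink needs slightly finer particles, I can add at 390 °C without losing the phase.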